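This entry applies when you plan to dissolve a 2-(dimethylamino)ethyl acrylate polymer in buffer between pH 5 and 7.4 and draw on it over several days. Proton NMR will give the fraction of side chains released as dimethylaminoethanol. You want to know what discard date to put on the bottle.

1. Work at the storage pH and temperature. For the 30% hydroxyethyl acrylate copolymer at 22 °C, going from pH 7.4 to 5 slows hydrolysis only about tenfold. Scaling tenfold per pH unit predicts 250-fold, so it can give a date at least ten times too distant. Assume the same shortfall for related copolymers.
2. Follow the released fraction x from the moment of dissolving, and take k1 as the initial slope of −ln(1 − x) against time. Hydrolysis starts fast and then slows, so a long-term average understates early loss.
3. Choose a permitted fractional loss L and calculate the conservative hold, −ln(1 − L)/k1. For that copolymer, 5% allows about half a day at pH 7.4 and roughly three days at pH 5.
4. Keep a sample in your actual formulation for that hold, recording pH and a spectrum at both ends. If pH drifts, strengthen the buffer and repeat, because the rate depends on pH.
5. Label the bottle with that hold if loss is more than two percentage points below your allowance, which covers NMR error. Otherwise, shorten it.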